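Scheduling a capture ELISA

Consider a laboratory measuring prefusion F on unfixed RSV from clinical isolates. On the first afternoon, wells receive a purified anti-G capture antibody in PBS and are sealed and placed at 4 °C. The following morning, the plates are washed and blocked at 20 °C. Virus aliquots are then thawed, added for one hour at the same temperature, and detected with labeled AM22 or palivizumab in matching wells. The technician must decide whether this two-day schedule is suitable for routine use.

The usual approach is to coat overnight in the refrigerator, and its flaw appears when the coating material is itself an unfixed RSV clinical isolate. Many such isolates tolerate 4 °C less well than 20 °C. A day of chilling can strip a sensitive one of much of its prefusion reactivity without lowering total F, so virions of unknown tolerance are best coated briefly at about 20 °C.

The deciding question is therefore what actually spends the night in the cold. In this schedule, it is only the capture antibody, and purified antibodies are routinely coated that way. The virus stays frozen until the second day and then meets a plate that is already at 20 °C. It undergoes no prolonged refrigeration.

The schedule can be adopted as written. Coat the antibody overnight, wash and block in the morning, and thaw the virus when the wells are ready. Continue directly through capture and detection, using replicate wells and virus-free blanks for each detecting antibody. Subtract the blanks and interpret the signals in the ordinary way.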